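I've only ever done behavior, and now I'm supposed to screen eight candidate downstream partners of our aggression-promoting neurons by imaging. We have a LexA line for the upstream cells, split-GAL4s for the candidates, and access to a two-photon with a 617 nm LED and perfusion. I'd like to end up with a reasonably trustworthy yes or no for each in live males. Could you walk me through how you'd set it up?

Drive LexAop-CsChrimson upstream and UAS-jGCaMP7s in each candidate. Keep adult males in darkness on 0.4 mM retinal for three to five days, housed as for your aggression assays.

Mount them, open the head cuticle, and perfuse carbogenated saline. Practice by imaging the upstream cells themselves, which also confirms activation. Image candidate dendrites at 920 nm and about 10 Hz, keeping power low because the laser can excite Chrimson. Give five 2-second LED trains (10 ms pulses, 30 Hz) at three intensities, a minute apart.

Test six to eight males per candidate, plus controls lacking LexA, since flies can see the LED. Call yes when stimulus-locked responses exceed controls across flies. Inhibition can hide real connections, so retest silent candidates after 15 minutes in 150 to 300 µM picrotoxin plus 50 µM CGP54626 (starting doses). Treat controls identically, since these blockers release spontaneous activity, and report both conditions. If still silent, confirm that high potassium brightens the cells and report no detectable response. Retest hits in 1 µM TTX, keeping any blockers, where persistence supports a direct connection.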